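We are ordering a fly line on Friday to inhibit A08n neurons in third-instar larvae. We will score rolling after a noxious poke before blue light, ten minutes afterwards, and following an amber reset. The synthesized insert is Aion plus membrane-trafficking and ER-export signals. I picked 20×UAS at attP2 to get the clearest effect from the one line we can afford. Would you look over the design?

Order it in pUAST-attB, which has 5×UAS, and keep attP2. With those signals Aion reaches the membrane efficiently enough for the weaker vector to silence, whereas 20×UAS can impair rolling before any light. That would shrink your effect and spoil both comparisons.

Begin by poking dark-reared, retinal-fed larvae, parental controls and no-retinal controls without activation. They should respond alike. If yours roll less, check for stray light and lower expression, even if blue light works. Evidence covers only one circuit, so verify this with your driver. Go stronger only when baseline is normal but silencing falls short.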